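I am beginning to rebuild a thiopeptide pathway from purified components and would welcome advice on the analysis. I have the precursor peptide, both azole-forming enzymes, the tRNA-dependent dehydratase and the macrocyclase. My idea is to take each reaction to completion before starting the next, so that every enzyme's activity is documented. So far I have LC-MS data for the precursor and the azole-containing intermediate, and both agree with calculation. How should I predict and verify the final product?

Base your prediction on whether the macrocyclase is in the tube during dehydration. In your scheme it is absent, so count every serine left after azole formation and expect one water loss for each, even where the natural product keeps the serine. Allow for threonines as well.

Simply copying the natural product's mass assumes that spared sites are inert, when they may only be slow. In lactazole biosynthesis, your schedule dehydrates all five free serines and gives mainly Dha4-lactazole, 18 Da below native. Supplying dehydratase and macrocyclase together after the azoles gives a product 18 Da above native, probably because the ring closes before a slow site reacts. A correct azole intermediate therefore guarantees little.

Once you have your count, proceed in this order.

1. Measure the linear peptide just before cyclization. Its mass should equal the precursor minus 20.026 Da per azole and 18.011 Da per dehydration.
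2. Take away the released leader amide and a further 18.011 Da to obtain the neutral product mass.
3. Plot ion chromatograms, about 0.1 m/z wide, for that product, the native compound and at least one water above and below native. At 2+, neighbors lie 9.005 apart.
4. Plot the leader amide too, and search roughly ±100 m/z around the quadruply charged precursor for intermediates that never cyclized.
5. Assign any surplus or missing dehydration by MS/MS, and verify native material by comparing retention and fragmentation with an authentic sample.

Your best first attempt at the natural compound is a single overnight incubation at 25 °C containing all enzymes at 1–2 µM, 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP.

This guidance rests on semiquantitative endpoints from one pathway, and some other pathways do work azoles first. Run your schedule, the two-stage version and the single incubation side by side to learn how yours behaves.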